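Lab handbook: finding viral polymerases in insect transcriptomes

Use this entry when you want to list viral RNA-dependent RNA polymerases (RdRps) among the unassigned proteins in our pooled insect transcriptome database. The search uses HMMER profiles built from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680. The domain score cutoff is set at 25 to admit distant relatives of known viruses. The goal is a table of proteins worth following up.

Never copy the profile name into the table as an annotation. The majority of hits from this search are more like reverse transcriptases (RTs) than RdRps, which can make the table some ten times longer than it should be.

1. Build a tree from each source alignment. Both contain RT-like sequences as well as a distinct RdRp group. That mixture is thought, though not proven, to cause the unwanted hits.

2. Identify the groups from their known members. Named RdRps mark one, while maturases and group II intron proteins mark the RTs. You need these landmarks because the family name covers both groups.

3. Build a profile from each group, and keep the RT one. RTs are plentiful and distantly related to RdRps, so an RdRp-only profile might still admit them at a low cutoff.

4. Score every hit against both profiles, and keep only those that score higher against RdRp. This step matters most. Passing a cutoff shows some resemblance to a polymerase, whereas the comparison shows which kind is the closer fit.

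5. Run BLAST and PalmScan on what remains. Remove anything with a strong BLAST match to RT or an RT-like core in PalmScan, since winning the comparison does not establish that a protein is viral.

6. Record the alignments, release, cutoff and both scores, so that rejected proteins can be revisited. The procedure has been applied before, but there is no count of the true RdRps it rejects and no comparison with simply demanding a higher score.

You may rely on the ordinary best hit for a protein with an intact RdRp core and a close, end-to-end match to a verified viral RdRp. Put everything else through all six steps, and enter the proteins that pass as "candidate RdRp".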